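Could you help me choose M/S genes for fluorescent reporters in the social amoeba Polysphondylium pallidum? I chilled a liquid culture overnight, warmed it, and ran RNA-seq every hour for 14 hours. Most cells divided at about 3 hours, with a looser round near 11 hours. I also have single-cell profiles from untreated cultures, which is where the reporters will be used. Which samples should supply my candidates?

Start with 8–10 hours, just ahead of your second division, against a growth reference near 4 hours. In cold-released Dictyostelium, the first division poorly reproduces normal M/S expression, and transcripts precede visible division. Centering on your sharp early wave could likewise give you growth reporters.

These windows are guesses for your species. Bin genes by peak hour, then use hypergeometric tests to locate the bins enriched for your untreated cells' cytokinesis-cluster and growth-cluster markers. Adjust both windows accordingly, and choose genes peaking in the M/S window significantly above the reference.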